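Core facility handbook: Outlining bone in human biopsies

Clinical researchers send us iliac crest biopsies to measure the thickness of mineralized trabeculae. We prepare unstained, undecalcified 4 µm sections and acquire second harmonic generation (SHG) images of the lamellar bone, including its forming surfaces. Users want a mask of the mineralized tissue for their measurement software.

A quick brightness threshold would count deep osteoid as mineralized bone, adding roughly 8 µm wherever that layer occurs. Raising the threshold could discard real bone first. Although poor in fibrils, deep osteoid is expected to be brighter, perhaps because mineral attenuates SHG.

1. Acquire a backscattered electron image of the section used for SHG. The layer is too narrow and variable to locate from another cut.
2. Superimpose the images by matching osteocyte lacunae. Trabecular outlines are unreliable because high-energy backscatter may not show osteoid.
3. Draw the mask from the mineral image, which shows the true front. Mark adjoining tissue with SHG but little mineral as provisional deep osteoid.
4. Inspect that tissue with rotating crossed polarizers. Birefringence continuous with the lamellae distinguishes it from superficial osteoid.
5. Check whether (osteoid − background)/(bone − background) exceeds one, because the evidence is scant and may not carry over to patients. Use unsaturated, similarly oriented neighboring regions outside the mineralization gradient, which is about 10 µm wide.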